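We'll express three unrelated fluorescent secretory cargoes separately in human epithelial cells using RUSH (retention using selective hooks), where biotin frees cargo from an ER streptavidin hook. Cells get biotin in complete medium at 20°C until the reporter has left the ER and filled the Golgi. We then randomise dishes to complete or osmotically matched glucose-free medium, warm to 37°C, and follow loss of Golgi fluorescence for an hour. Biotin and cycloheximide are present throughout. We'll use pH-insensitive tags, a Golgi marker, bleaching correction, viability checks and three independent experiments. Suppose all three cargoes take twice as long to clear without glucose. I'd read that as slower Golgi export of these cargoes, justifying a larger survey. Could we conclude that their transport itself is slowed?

I need to work out whether Golgi fluorescence could linger twice as long while cargo actually leaves at the normal rate.

Continued arrival from the ER would do that. However, the reporter has already left the ER before the media differ, cycloheximide prevents replacement, and biotin keeps the hook from recapturing it. Randomising after loading also gives both groups comparable starting pools, and any lag in recovering from 20°C is shared unless glucose itself affects it.

Could the signal mislead me? Glucose withdrawal can shift organelle pH, but the tags are insensitive to that, and bleaching is corrected. Late fluorophore maturation could add some signal, but it draws on the same premade pool in both groups, and I see no route from withdrawing glucose to substantially more of it. The Golgi might compact or disperse, but the marker lets me follow the compartment rather than a fixed patch of the image. Osmotic matching and viability checks deal with shrinkage and dying cells.

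Next, fluorescence loss doesn't reveal where cargo goes. Degradation generally requires these proteins to leave the Golgi first, and diversion to lysosomes or the ER would still count as departure. Recapture from the surface would have to return about half the outgoing cargo to the Golgi within the hour, similarly for three unrelated proteins. That is a poor rival to slower exit, particularly for anything released into the medium. I would simply be claiming export, without claiming surface delivery.

What about falling ATP, altered glycosylation or stress signalling? Any of these could be responsible, but each would be a cause of slower transport, so none undermines the observation. Likewise, the delay could lie in passage through the stack or in carrier formation, and either slows export overall.

If the twofold difference holds across the three experiments, I would conclude that glucose withdrawal slows transport of these cargoes out of the Golgi under these conditions. I'd run the experiment as planned and take that result as justification for the larger survey.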